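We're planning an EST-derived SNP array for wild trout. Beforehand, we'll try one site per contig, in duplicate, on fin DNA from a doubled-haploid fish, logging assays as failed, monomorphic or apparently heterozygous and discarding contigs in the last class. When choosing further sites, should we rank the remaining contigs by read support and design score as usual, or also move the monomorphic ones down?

**Reply**

Your new candidates share evidence with sites tested earlier, and disproving one prediction can discredit others from that source. In a population screen, monomorphic contigs give only about two-thirds the yield of failed or untried ones on retrying, probably because the same misleading reads support several sites.

That inference requires a screen capable of showing variation. A doubled haploid is homozygous throughout, so even an excellent SNP will show one allele. Your monomorphic label will mean only that the assay works, and demoting those contigs would penalise good candidates. Rank by read support and design score as usual, avoiding any oligo sites that fail.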